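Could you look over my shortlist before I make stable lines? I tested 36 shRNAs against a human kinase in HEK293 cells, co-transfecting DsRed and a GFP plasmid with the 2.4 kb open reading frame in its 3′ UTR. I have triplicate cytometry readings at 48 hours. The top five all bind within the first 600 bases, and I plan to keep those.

Fluorescence from a long reporter reflects where a hairpin binds as well as how well it works. Long inserts can underreport silencing, with sites distant from GFP tending to suffer most. Your five may therefore owe their lead partly to position, and the other 31 should stay in contention.

Tile the kinase sequence with about five overlapping segments of 400–650 bp. Give each its own copy of the GFP backbone, cloned in sense directly behind the stop codon. Repeat the transfections with hairpins matched to segments, including DsRed throughout and both empty-vector and non-targeting controls per segment.

For each channel, take percent positive times geometric mean intensity. Divide by the segment's empty-vector result to obtain relative green, g, and relative red, r. Rank by 100 × (1 − g/r), preferring values over about 75% with r near one.

Do not adjust the old numbers for distance, because the trend is too noisy and the evidence too sparse. Plot the new scores against position, move doubtful sites nearer GFP, and validate the shortlist on endogenous kinase RNA.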